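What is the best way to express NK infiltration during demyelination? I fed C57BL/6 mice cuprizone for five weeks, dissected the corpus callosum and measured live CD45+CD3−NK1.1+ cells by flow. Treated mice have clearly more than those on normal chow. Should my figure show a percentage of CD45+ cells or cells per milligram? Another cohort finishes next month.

NK1.1 is not necessarily confined to lymphocytes in damaged mouse nervous tissue. Microglia and CD45-high macrophages can carry it in symptomatic SOD1-G93A mice, and raised microglial Klrb1c suggests they make it themselves. Your gate admits both, so neither denominator would give you an NK measurement. Results vary between groups, and you will need to check whether cuprizone does the same.

Add CX3CR1, F4/80, NKp46, CD49b and CD49a next month. Display your original population on CD45 versus CX3CR1. Events that are CX3CR1+ with intermediate CD45 point to microglia, while CD45-high events with CX3CR1 or F4/80 point to other myeloid cells. Give each population its own fluorescence-minus-one threshold for NK1.1.

Then plot nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells per milligram, listing CD49a+ cells separately as possible type 1 innate lymphoid cells. Percentages would shift as microglia multiply. Put myeloid NK1.1+ counts in a neighboring panel, and claim infiltration only if the NK increase remains and NKp46 staining in sections agrees. Label your existing data by their markers, noting that lineage is unresolved.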